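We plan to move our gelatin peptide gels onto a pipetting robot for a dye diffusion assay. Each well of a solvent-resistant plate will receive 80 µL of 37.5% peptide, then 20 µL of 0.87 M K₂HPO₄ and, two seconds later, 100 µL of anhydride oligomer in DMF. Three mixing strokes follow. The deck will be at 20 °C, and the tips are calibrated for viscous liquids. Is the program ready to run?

Look at the two-second gap. The ingredient that solidifies the mixture arrives before the previous concentrate has been stirred in. Accurate volumes guarantee only the average composition, and a network that forms too early retains whatever local differences were there.

Your concentrate is the phosphate, which precipitates on contact with the peptide, probably through local salting out. In hand-mixed tubes, starting cross-linking at that stage gives uneven gels of lower stiffness. I can't say how well your robot mixes, but I doubt that three strokes will outrun the reaction. Irregular dye fronts or differences between wells could then reflect casting defects and be read as transport behaviour.

I would edit the program first. The precipitate goes back into solution with thorough mixing, so insert at least 30 s of mixing after the phosphate, and keep the oligomer last. Because pipette strokes may be slow to clear a viscous solution, run a few wells without oligomer and lengthen the step until they are completely transparent, including at the bottom. Alternatively, prepare the same 4:1 mixture off the deck, mix until clear and have the robot dispense 100 µL. Either way, the 100 µL of oligomer should enter a clear solution and be mixed in immediately.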